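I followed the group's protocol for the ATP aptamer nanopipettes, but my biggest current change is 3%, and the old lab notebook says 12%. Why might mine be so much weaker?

The likeliest reason is that your tips are wider than the ones in the notebook, so the aptamer layer controls less of the current. Pullers drift even when the program stays the same. Compare your bare conductance with the old values in the same electrolyte, and if yours is higher, raise the heat in small steps until they match.

If the size agrees, check these in order:

- You may be reading the high-current polarity, perhaps through swapped leads. Switching is thought to change both the DNA layer's charge density and its ion permeability, and these effects tend to cancel there but add on the low-current side. Read the low-current side, normally near +0.5 V inside relative to the bath.
- Aptamer coverage may be low because silane and linker degrade with moisture and thiols oxidise. A smaller rectification shift after DNA coupling points here. Use fresh reagents and freshly reduced, desalted aptamer.
- The solutions may differ. Higher salt screens the charge effect, and magnesium affects binding. Match both, and make fresh ATP with its pH adjusted.
- The 12% may come from a different voltage or calculation, or from the best tip. Run your analysis on the old raw traces if they survive.

Start with a sweep from −0.5 to +0.5 V on an existing tip, before and after fresh ATP at the notebook's top concentration, and compare the percentage change at each end. If both are still weak, make five size-matched tips with fresh reagents, plus a scrambled control. Include buffer-only additions, because 3% could be drift alone.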